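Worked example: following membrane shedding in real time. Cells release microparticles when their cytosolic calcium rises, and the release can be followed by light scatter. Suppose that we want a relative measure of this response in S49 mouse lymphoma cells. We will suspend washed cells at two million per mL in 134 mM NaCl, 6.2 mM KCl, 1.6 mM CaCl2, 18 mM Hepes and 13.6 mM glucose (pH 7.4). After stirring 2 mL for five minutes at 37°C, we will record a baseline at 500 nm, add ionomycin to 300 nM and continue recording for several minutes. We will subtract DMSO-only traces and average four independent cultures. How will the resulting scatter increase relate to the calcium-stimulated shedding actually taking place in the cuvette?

The material being followed starts as plasma membrane. Ionomycin admits calcium, amply supplied at 1.6 mM, which triggers lipid scrambling and loosens cytoskeletal attachments so that buds pinch off. Ionomycin also enters membranes, raising the possibility that it sheds or scatters by itself. However, the cuvette contains only 0.6 nmol, against a rough estimate of tens of nanomoles of cell lipid. That is too little material to scatter appreciably, and even extensive uptake would fall short of the loading usually needed for detergent-like disruption. Its effect should be overwhelmingly through calcium, and the DMSO trace accounts for solvent, dilution and drift.

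Once released, the particles have few places to go. Washing has removed most serum particles, stirring keeps the suspension uniform, and no harvesting step discards part of the product. Wall adsorption or reuptake would have to remove a large share within minutes to distort the trace, which is unlikely. Buds that remain attached are left behind with the cells, and the smallest vesicles contribute little light, so the signal favors larger microparticles.

The cells also stay in the beam, and calcium can make them shrink and bleb, which DMSO subtraction does not remove. To dominate, these changes would have to outweigh the new particles at the detection angle. Whole cells scatter mostly forward, and much of their side scatter comes from internal structures that persist, whereas submicron particles send a larger share of their light sideways. With the usual right-angle detection, shape change is a plausible contribution to the amplitude, but it accompanies the same calcium response. Scatter remaining in a gently spun supernatant would apportion the two if needed.

The corrected increase should therefore serve as a relative index of calcium-stimulated shedding, rising as particles accumulate and leveling off as release subsides. Its rate and amplitude can be compared at matched cell density, although they give no absolute particle count or membrane mass.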